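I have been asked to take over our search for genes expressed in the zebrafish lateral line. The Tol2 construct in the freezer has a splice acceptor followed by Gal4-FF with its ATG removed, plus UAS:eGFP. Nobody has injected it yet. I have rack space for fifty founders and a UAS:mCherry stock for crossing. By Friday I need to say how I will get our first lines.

I should rebuild this with Gal4-VP16 and make that the working vector. Without an ATG, the activator is made only when fused to a trapped protein, in whatever amount that gene supplies. An attenuated activator under those conditions probably cannot produce visible GFP, so all fifty founders could give me nothing. The attraction of FF is safety, but VP16 toxicity is a concern with overexpression and has not been evident in these fusion lines.

That advice rests on one backbone, so I will check ours. Each version gets injected at about 25 pg, with and without 25 pg of transposase mRNA, and photographed on day three at the same exposure. Embryos lacking transposase should be dark. With it, I want fluorescent cells in nearly all and bright or widespread signal in 20–30%. If FF looks dimmer, it gets no rack space.

I will raise that brightest VP16 fraction and cross the adults to UAS:mCherry, keeping patterns that show both colors. Fifty founders should give roughly seven lines, across all tissues.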